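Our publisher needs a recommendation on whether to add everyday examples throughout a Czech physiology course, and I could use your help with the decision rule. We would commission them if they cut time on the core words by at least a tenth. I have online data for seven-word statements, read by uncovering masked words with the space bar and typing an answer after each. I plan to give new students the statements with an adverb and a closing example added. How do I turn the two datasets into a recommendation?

Those datasets could pass your threshold even if the examples do nothing. In online Czech reading with this display and typed answers, people given lengthened sentences spend about a quarter less time on unchanged words than people given short versions. That is more than twice the saving you require. They also recall less, so faster reading alone would not show better learning.

Set the old group aside and find out what length does by itself. The known gap is between groups tested at different times, so length may not be the whole explanation.

1. Write long versions of your statements with neutral additions and no examples. Decide what gap could alter the publisher's choice. It should be well below a tenth.
2. Recruit in a single period and randomly assign students to the short or neutral long versions. Give both groups the same trial count, fillers and question types.
3. Retain the shared words, except those ending either version or coming directly after an insertion. Leave each student's baseline speed in the data, because subtracting it would wipe out the group difference.
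4. Fit log(reading time) ~ length * trial + (1 | participant) + (1 | item), plus whichever random slopes are supported. Use standardized trial number, with short coded −0.5 and long +0.5.
5. Express the length coefficient b as 100 × (exp(b) − 1) percent, and convert its confidence limits the same way.

If that interval excludes any gap big enough to affect the decision, compare short statements and statements with examples in a new concurrent experiment. Don't count on that outcome, since a small between-group pilot is rarely so precise.

If you find a gap or cannot rule one out, the first thing to try is a neutral baseline of the same total length, collected alongside the example condition. Score the typed answers too. Apply your one-tenth rule to that new comparison, and recommend the examples only if they meet it without harming recall.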